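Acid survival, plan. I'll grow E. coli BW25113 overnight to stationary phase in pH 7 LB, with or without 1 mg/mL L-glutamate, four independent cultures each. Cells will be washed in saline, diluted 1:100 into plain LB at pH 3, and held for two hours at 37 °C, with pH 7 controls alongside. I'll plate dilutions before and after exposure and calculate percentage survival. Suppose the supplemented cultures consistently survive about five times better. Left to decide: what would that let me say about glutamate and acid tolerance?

The supplement could do more than supply glutamate. Added as the free acid, it could lower the starting pH and pre-adapt the cells, but 1 mg/mL is only about 7 mM, and this concern disappears if both media are at pH 7 after addition. As the sodium salt, it adds little to the salt already in LB.

Glutamate is also a nutrient and could alter final density. However, it is a modest addition to a rich medium, both cultures reach stationary phase, and each survivor count is divided by its own starting count. A small yield difference cannot arithmetically produce fivefold better survival. Recording final density and pH would help describe any physiological change.

The saline wash and hundredfold dilution leave negligible added glutamate and too little spent medium to shift the challenge pH. The challenge LB is not inert, since its own glutamate and other amino acids fuel acid resistance systems, but both groups receive the same supply. Washing and plating are likewise shared, and the pH 7 controls would expose differential losses from handling.

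The result would support saying that growth with added glutamate makes stationary-phase BW25113 survive a subsequent two hours in pH 3 LB about five times better. This is an effect of prior growth conditions, measured against LB that already contains glutamate. It would not establish that the effect is unique to glutamate or mediated by glutamate decarboxylase. Those further claims would need another amino acid as a comparator and a gadC or gadA gadB mutant.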